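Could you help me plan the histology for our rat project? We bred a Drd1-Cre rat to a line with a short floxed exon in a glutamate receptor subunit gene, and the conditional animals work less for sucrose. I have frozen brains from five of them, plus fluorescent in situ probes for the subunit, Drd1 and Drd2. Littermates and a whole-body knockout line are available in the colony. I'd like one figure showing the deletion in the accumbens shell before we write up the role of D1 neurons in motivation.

Run Cre-negative littermates and whole-body knockouts alongside your five brains, and measure both neuron types against those two references. Sections from conditional rats alone cannot show that D2 neurons were spared.

Deletion records all the Cre activity a cell has ever had, so adult marker patterns cannot predict it. In mice, the GENSAT Drd1-Cre driver can strip a floxed gene's mRNA from most shell D2 neurons. That knowledge rests on a single gene, and the cause could be early recombination or indirect downregulation. Your rat driver may behave differently, which you can establish as follows.

First, ask the supplier where the subunit probe starts and ends. Since your exon is short, the probe may reach into its neighbors. Do RT-PCR on knockout RNA with primers flanking the deletion to look for a surviving shortened transcript.

Second, hybridize matched shell sections from all three genotypes in one session, with all three probes, and image them at identical settings.

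Third, use the littermate and whole-body knockout images to decide how bright a dot must be and how many make a positive cell. Accepting one dot can leave around a fifth of null cells positive. Have someone unaware of genotype do the scoring.

Fourth, find the positive fraction for each cell type in each rat, and calculate retention as (conditional − whole-body knockout) / (littermate − whole-body knockout), using the group means for the references. Plot these values as your figure. Selectivity means almost no retention in D1 cells and almost complete retention in D2 cells.

Finally, match the claim to the result. If D2 retention is also low, describe reduced sucrose seeking after loss in both populations. An unaffected D2 knockout would still leave open that the two losses act together. A claim about D1 neurons alone would call for deletion confined to adult D1 cells, checked by this same procedure.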